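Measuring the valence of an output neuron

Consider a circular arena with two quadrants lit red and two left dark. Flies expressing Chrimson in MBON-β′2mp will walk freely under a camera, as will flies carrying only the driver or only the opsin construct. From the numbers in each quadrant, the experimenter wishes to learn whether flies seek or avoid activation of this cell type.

The answer depends on brightness. Relative to controls, activating this cell type has opposite effects in dim and bright light, for reasons that remain unknown. Any single intensity therefore gives an incomplete account.

Begin with 1, 5, 10, 20 and 50% of maximum output, testing all three genotypes at every level. Calculate preference as (flies in light − flies in darkness) / total flies, and compare genotypes within each level. The controls have a changing preference of their own, avoiding very dim red light but approaching brighter light.

Inspect walking in the recordings. Activation at the upper end sometimes disrupts movement, and the position of a fly that cannot walk properly is not a choice. Record irradiance at the arena floor together with pulse pattern and duration, since the same percentage delivers different light through different diffusers.

A claim that intensities differ requires a genotype-by-dose interaction, and an effect seen at just one level needs confirmation in new animals. Present the complete curve, and state attraction or avoidance together with the irradiance at which it occurs.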